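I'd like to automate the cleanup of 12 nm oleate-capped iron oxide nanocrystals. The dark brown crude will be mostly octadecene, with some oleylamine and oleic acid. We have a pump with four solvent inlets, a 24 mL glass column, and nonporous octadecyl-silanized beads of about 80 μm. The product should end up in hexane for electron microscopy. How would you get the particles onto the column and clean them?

Start from the fact that your particles arrive in an oil that can wet the packing. In such a system, the impurity you want to remove can also be what holds the product in place. Use a strong extractant too early, and you take away that hold before anything has been caught.

It would be natural to precipitate your nanocrystals with ethanol at the inlet. With CdSe/ZnS dots, that leaves less oil on the beads and makes aggregates that won't adhere on their own. Iron oxide is untested, but I suspect you would likewise get brown waste and decide that the beads were unsuitable.

Aim to load with two liquid phases, using methanol so that the particle-laden octadecene can coat the glass. Check first by shaking crude and beads with methanol in one vial and ethanol in another. Your particles don't fluoresce, so look for brown beads beneath a pale liquid. Loose sediment or floating drops won't do, and if the crude dissolves entirely, this mechanism can't work.

If methanol passes, condition the column with it and feed in about 2 mL of crude alongside it, at no more than 10 mL/min, leaving the last quarter of the bed uncoloured. Taking one wash volume as that which removes 99.5% of a dye pulse, wash with two of methanol. Follow with just half a volume of ethanol to extract more oil and ligand, stopping if brown reaches the outlet, and then elute in hexane.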